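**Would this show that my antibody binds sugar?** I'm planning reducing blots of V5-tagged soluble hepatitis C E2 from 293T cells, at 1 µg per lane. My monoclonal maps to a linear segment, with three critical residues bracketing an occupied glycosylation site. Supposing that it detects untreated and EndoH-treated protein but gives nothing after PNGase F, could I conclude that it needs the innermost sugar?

**Best answer:** Your treatment changes the recognised patch in more than one way, and a selective detector gives the same silence for any variant it can't bind. Compare hybrid fly ovaries, where germ cells can appear to lack their marker protein merely because they make the other parent species' version.

Here the other version is a different peptide. EndoH leaves asparagine with one sugar attached, whereas PNGase F leaves aspartate. You could label the antibody sugar-dependent when it simply rejects the altered sequence.

So no. PNGase F can abolish binding by an antibody that needs no glycan, even with the asparagine outside its critical contacts, while EndoH-treated protein stays visible. The evidence is thin, and the added charge is only the probable explanation. First confirm recovery with anti-V5 and a protein stain, running enzyme alone because it overlaps stripped E2 near 35 kDa. Then compare sugar-free synthetic epitope peptides containing asparagine or aspartate. Binding only to the asparagine peptide would show that sugar is unnecessary and that the substitution suffices to block recognition.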